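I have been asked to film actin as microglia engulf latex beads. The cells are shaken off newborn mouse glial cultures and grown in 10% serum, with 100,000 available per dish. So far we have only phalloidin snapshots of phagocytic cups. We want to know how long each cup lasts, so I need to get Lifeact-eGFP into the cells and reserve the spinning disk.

My booking depends on how soon the reporter appears. My instinct is to allow a week for AAV, but that would be about three times too long. With the ordinary AAV-DJ capsid, a single-stranded vector expresses in this kind of culture in a day or two. I can skip making mRNA or sourcing a microglia-evolved capsid.

I will order CBh-Lifeact-eGFP in AAV-DJ and plate on Monday on collagen IV, using DMEM, 10% FBS and 10 ng/mL CSF-1. On Tuesday I will add 5 × 10^4 genomes per cell. That makes 5 × 10^9 per dish, or 2 µL at 2.5 × 10^12 per mL. Filming on Thursday keeps me within four days of plating. I expect a faint, uniform signal, which is welcome because excess Lifeact disturbs actin.

Success varies between labs, so I will first try doses threefold either side, count green cells and take the lowest dose that shows cups. The virus should leave Nos2, Ptgs2 and Il1b at baseline, which I will verify against untreated and LPS-treated wells.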